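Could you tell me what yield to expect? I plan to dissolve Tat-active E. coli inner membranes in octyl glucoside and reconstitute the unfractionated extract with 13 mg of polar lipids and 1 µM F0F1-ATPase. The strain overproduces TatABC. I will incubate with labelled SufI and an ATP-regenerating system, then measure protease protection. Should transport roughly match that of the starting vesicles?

The step I would examine is the passage from native membrane to rebuilt one. Putting everything in does not mean getting everything back, and a molecule that works with help from its neighbours looks feeble without them. Mass spectrometrists meet this when they prune sugar chains on one alpha-1-antitrypsin variant. A fucose that favoured protease binding stays attached but no longer helps, probably because it worked through the sugars removed.

In your vesicles TatABC is what stays, and the glycolipid MPIase is what goes, probably because its water-loving glycan reconstitutes poorly. Expect essentially no transport. You might blame the octyl glucoside, but that detergent is compatible with activity.

Even a crude extract needs purified MPIase added back. Prepare phospholipid liposomes with 25% each of MPIase and dioleoylglycerol, and add one part to four of proteoliposomes, by phospholipid, for about 5% each. Freeze, thaw and sonicate three times, then extrude at 0.4 µm. Dioleoylglycerol alone will not rescue transport, so it makes a good control. You can then expect low activity, roughly like that of inverted vesicles, provided that you count protected precursor-sized SufI, whose signal may never be removed.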